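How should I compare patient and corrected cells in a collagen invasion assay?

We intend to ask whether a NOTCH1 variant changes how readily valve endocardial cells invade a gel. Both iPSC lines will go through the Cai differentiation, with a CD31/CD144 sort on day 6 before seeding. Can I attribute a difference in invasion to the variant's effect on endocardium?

Day 6 CD31+ CD144+ cells from this protocol divide into LEPR+ CLDN5− and CLDN5+ fractions. Since LEPR marks fetal endocardium and CLDN5 marks vessels, you are probably seeding a mixture, and its proportions could differ between lines. Pilot a live CD144+ LEPR+ CLDN5− sort in each. Skip NPR3, whose RNA is undetected in fetal valve lining. The gate alone doesn't prove identity, so look for higher ADGRG6, ART4 and TMEM108 and lower PDGFB, A2M and PREX2 than in CLDN5+ cells and the pool. Compare invasion once both lines pass and express valve genes.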